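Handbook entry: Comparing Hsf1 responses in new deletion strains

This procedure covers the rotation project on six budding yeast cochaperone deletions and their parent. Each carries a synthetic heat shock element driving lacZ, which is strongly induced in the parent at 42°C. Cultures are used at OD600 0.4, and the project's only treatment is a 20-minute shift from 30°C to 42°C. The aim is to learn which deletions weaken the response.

Several reporter types are needed when a project covers other stresses. This construct can detect peroxide but underreport glucose starvation, while tagged Hsp26 and Btn2 can behave conversely. Here the treatment is heat alone in exponential cells, which the existing reporter already detects. Go ahead with lacZ by itself.

1. Grow independent cultures to OD600 0.4, because heat induction fades in dense cultures.
2. Split each culture, holding half at 30°C and half at 42°C for 20 minutes. Handle them alike so that only temperature differs.
3. Measure β-galactosidase activity per milligram of protein, which corrects for extract yield.
4. Divide heated by unheated activity. Keep both values, since a raised baseline also lowers the ratio.
5. Compare each mutant with the parent run that day. Reporter behavior is not uniform between labs, so this also checks that it works in your hands.
6. If a mutant stays flat, check that its construct is functional before interpreting it, because a broken reporter looks like a lost response.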